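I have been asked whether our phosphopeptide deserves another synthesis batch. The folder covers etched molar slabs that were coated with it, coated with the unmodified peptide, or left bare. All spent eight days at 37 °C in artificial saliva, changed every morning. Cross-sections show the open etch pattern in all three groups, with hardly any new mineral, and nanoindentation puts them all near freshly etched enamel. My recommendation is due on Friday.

Ordinarily I would drop a coating that does no better than its controls, though that can mislead when the bath is strongly supersaturated. There, mineral probably precipitates unaided and buries good and bad surfaces alike in disordered crystals, so a fair verdict needs about six days in something slower.

These slabs already had eight days in artificial saliva, and nothing buried them. The peptide had its chance, and the ordinary comparison stands. I will report no detectable repair under these conditions and recommend against another batch.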